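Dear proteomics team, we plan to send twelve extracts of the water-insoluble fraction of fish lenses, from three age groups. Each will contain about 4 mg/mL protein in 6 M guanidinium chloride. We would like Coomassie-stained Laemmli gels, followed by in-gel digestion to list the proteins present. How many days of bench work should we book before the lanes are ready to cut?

Thank you for the details. The schedule turns on a buffer ingredient that becomes insoluble when it meets our running system. Such incompatibilities tend to get a purification stage booked automatically, yet a blockage at the loading point may be removable after the material of interest has passed it.

In your case the blockage is guanidinium dodecyl sulfate, and enough SDS-coated protein probably reaches the gel before it matters. Assuming otherwise would add twelve precipitations to your bill, perhaps needlessly. The supporting evidence is limited and concerns nuclear proteins, so we would first try one lens extract, along with a known mixture with and without guanidinium in separated lanes. We would want even widths, distinct bands and no obvious losses.

Please book one day for that pilot and one for the full set, with ethanol precipitation as a fallback. Samples at about 3 M guanidinium can yield resolved, stainable lanes without cleanup, so we will dilute all twelve with equal volumes of water, add a quarter volume of 5× Laemmli buffer, boil and load. Someone must attend the start of each run, keeping it at 80 V until the wells show precipitate and the dye is in the stacking gel. They will then switch off, flush the wells and replace the buffer in the gel compartment before resuming.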